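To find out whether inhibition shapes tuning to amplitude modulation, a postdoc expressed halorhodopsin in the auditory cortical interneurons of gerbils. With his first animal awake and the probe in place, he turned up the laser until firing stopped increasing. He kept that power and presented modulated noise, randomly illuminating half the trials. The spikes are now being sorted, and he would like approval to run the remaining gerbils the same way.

Finding the maximum effect and then randomizing trials is the usual approach, but it assumes that cortex recovers from the search. Removing too much inhibition can abolish sound responses and leave the network irreversibly prone to bursts. His control trials would then be abnormal too, and a real contribution to tuning could be hidden.

He should change the calibration before continuing. In each new gerbil, he should first record spontaneous activity and reference noise responses. Next come brief pulses in silence, beginning dim and going no higher than the first clear rise in firing. Calculated as 100 × (on − off)/off, an increase of 25–100% is a working guide from mice that needs rechecking in gerbils. Milliwatts alone do not measure suppression.

The warning rests on an unquantified observation in mice, and other labs' experience with bright light is mixed. He should therefore compare light-off rates, burstiness, and noise responses with baseline after calibrating and again before finishing. If the first gerbil lacks a pre-light recording, a null from that animal settles nothing.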